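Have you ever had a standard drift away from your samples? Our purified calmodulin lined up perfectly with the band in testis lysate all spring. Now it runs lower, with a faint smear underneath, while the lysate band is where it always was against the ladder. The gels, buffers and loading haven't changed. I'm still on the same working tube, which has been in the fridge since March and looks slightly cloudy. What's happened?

Your standard has most likely degraded. Cloudiness after months in the fridge suggests microbial growth, and the resulting proteases would explain both the lower band and the smear.

Run a frozen aliquot or freshly made stock beside the old tube and the lysate. If the fresh one lines up, discard the old one and recheck any recent quantification based on it.

The less likely cause is calcium contamination, since calmodulin runs faster with calcium bound, even in SDS. To check, add 5 mM EGTA to portions of both standard and lysate. A calcium shift will disappear, while proteolysis won't. If that fixes it, include EGTA routinely.

Freeze the replacement in single-use aliquots at −80 °C, or at −20 °C already heated in sample buffer.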